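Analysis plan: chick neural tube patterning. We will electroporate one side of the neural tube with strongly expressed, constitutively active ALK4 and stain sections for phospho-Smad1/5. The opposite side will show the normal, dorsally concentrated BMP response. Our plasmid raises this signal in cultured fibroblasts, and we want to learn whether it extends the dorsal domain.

We will score loss of existing signal dorsally and direct output ventrally, each against the opposite side. Measuring expansion alone would miss suppression, because abundant ALK4 may occupy type II receptors that BMP signaling also requires. Unstimulated fibroblasts have too little baseline to reveal this.

If dorsal staining drops, we will compare empty vector, ALK4, the shared receptor ACVR2A, and both receptors together, holding the ALK4 dose constant. Restoration by the pair, with little effect from ACVR2A alone, will favor titration. That conclusion will remain provisional, since ACVR2A could also strengthen ALK4 itself.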